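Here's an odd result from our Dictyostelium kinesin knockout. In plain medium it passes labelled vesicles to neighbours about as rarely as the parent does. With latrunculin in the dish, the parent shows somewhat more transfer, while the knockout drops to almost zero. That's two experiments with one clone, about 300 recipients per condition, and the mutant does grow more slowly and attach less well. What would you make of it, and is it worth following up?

It's worth a short follow-up. In Dictyostelium, latrunculin can induce nanotubes that may rely on microtubules, so you may have exposed a route that needs this kinesin. Poor attachment could also explain the mutant's drop, so I'd test these together:

1. The kinesin helps build the induced tubes or moves vesicles along them. Untreated tubes are rare, which would fit the lack of a phenotype in plain medium. Transfer by this route is unproven, so see whether adding 66 µM nocodazole or 50 µM cytochalasin D to the latrunculin removes both the tubes and the parent's extra transfer, with matched DMSO.
2. Fewer cells remain close enough to exchange vesicles. Count attached donors and recipients before and after treatment, then repeat at matched final density without washes, using poly-L-lysine or a thin agar overlay.
3. The clone is generally sick or carries a second defect. Check viability, vesicle labelling and recovery after washout, then test an independent clone and a rescue.

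The quickest discriminator is to film both strains in 10 µM latrunculin B and count contacts, connections and vesicle crossings. Fewer contacts suggest adhesion, normal contacts without connections suggest a formation defect, and connections with stalled vesicles suggest transport.

Check the raw counts as well, because 2% of 300 is only six events. Aim for three further experiments with at least 1,000 recipients per condition, scored blind, and test the interaction between genotype and drug. If the effect survives matched contact and is rescued, swap mutant and parent as donor and recipient to find which side needs the motor.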